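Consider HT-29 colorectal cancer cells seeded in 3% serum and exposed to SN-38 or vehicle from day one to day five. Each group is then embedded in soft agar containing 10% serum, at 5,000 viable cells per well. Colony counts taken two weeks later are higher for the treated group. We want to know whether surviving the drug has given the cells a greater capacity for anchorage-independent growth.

A colony count equals viable cells plated times an efficiency, E. That efficiency reflects the cells' state at harvest, which depends on treatment and potentially on earlier serum exposure. Write it as E(treatment, preculture serum).

The existing wells give D3 = E(drug, 3%) − E(vehicle, 3%). Adding and subtracting the full-serum baseline yields:

D3 = [E(drug, 3%) − E(vehicle, 10%)] + [E(vehicle, 10%) − E(vehicle, 3%)].

The first bracket is growth beyond the line's usual ability. The second is suppression by low-serum preculture, which can approach the entire baseline even when the agar contains 10% serum. Thus D3 can be large while the first bracket is zero.

Separating the terms requires repeating the pair alongside vehicle cells kept in 10% serum from seeding. Keep the 3% control, because the first bracket alone could hide a drug effect. A fourth arm gives D10 = E(drug, 10%) − E(vehicle, 10%), and positive differences at both levels support a broader gain.

Evidence for suppression is qualitative and confined to one line. If an untreated pilot puts the second bracket near zero, two arms suffice.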